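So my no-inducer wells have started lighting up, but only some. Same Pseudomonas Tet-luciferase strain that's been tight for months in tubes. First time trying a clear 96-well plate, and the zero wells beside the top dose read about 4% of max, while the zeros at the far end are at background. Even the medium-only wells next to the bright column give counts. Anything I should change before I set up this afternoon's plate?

Yes, switch to an opaque white plate. This is almost certainly optical crosstalk: clear plastic carries light into neighbouring wells, which explains the counts in medium alone and the clean zeros at the far end. Your strain looks as tight as ever.

For this afternoon:

1. Use solid white for luminescence alone, or white walls with a clear bottom if you also need OD. Black plates cut crosstalk further and are a good choice when you have signal to spare.
2. Put zeros and blanks far from the top dose, with an empty column or two beside the brightest wells.
3. Select the right plate type and read height, and use the reader's luminescence aperture if it has one. Let white plates sit in the dark for about ten minutes before the first read, since they can glow after room light.
4. Keep one medium-only well beside the top dose to measure any remaining bleed.

If you still have the old plate, move a suspect zero and a glowing blank to isolated wells and reread. Both should drop to background. If either stays bright, suspect carryover of inducer or cells, and use fresh tips, dispensing the zeros first.

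If clear plates are all you have today, go ahead with wide spacing and put the zeros and low doses on their own plate.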